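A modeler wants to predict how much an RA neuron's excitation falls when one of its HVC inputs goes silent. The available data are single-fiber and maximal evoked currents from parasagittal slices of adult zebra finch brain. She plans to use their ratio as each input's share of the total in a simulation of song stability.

Taken directly, that ratio may exaggerate each input's importance. With N inputs of mean size q adding linearly, and a fraction f surviving slicing, maximal current is fNq. The apparent share is therefore 1/(fN). Axons misaligned by θ exit thickness t within t/tan θ, and equally lateral nuclei do not guarantee alignment. To raise f, cut new hemispheres on a roughly 26° incline, dorsal side down. This angle is only weakly supported, so compare against flat-cut opposite hemispheres. At unchanged q, a larger maximum means larger f, identifying the better plane.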